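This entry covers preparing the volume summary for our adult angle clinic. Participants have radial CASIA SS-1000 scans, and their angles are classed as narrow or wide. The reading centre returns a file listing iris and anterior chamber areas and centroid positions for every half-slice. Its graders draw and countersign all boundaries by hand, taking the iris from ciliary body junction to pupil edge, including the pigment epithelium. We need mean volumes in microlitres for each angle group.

Iris volumes run low when they rest on automatic outlines, which tend to omit the shadowed root and the pupil margin. These boundaries were drawn by hand, include both regions, and have been countersigned. That source of bias is absent, so calculate the volumes from the file as supplied.

1. Match each record to its participant, eye and angle group. This keeps right and left eyes from being swapped or counted twice.
2. Confirm that a scan with N evenly spaced full-width slices has 2N half-slice entries for each structure. The calculation assumes a complete circle, so a missing row would lower the total.
3. Express areas in square millimetres and distances in millimetres. The answer will then be in cubic millimetres, which equal microlitres.
4. Multiply each half-slice's area A by the distance r from its centroid to the scan axis. This weighting is needed because tissue farther from the axis sweeps out a larger ring.
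5. Calculate V ≈ (π/N) Σ(A × r) over all 2N entries, separately for the iris and the chamber. The factor π/N is the angle that each half-slice represents.
6. Enter these results directly, with no offset or further tracing. An allowance meant for automatic readings would count the root and pupil margin twice and overstate the iris.
7. Report each group's mean and standard deviation, with the numbers of eyes and participants. If you compare groups using both eyes of a person, account for the pairing, because fellow eyes resemble each other.
8. State the instrument, the number of slices and the graders' boundary definitions. Even expert placement of the root carries some uncertainty, and readers need these details to compare the values with their own.

File the summary with the reading centre's original data so that the calculation can be repeated.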